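Can a mouse keep more nerve fibres after spinal injury and still walk worse? Mice lacking alpha-synuclein can, probably because their surviving circuits receive too little dopamine drive. Walking scores then conceal the tissue protection. An intervention may act both on what we care about and on the means by which we observe it.

**Worked case**

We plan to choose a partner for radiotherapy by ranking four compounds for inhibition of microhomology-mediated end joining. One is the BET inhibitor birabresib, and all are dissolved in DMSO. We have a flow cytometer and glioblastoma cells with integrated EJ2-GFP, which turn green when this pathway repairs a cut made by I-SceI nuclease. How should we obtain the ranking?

Fluorescence, like walking, is produced by the treated system, so treatment may shift it by a second route. Here the compound corresponds to the missing gene, and repair to fibre survival. The direction must be learned separately: birabresib turns these cells green without nuclease, by an unestablished mechanism. Those extra cells can offset lost repair and put a strong inhibitor last.

Test every compound and vehicle with and without I-SceI, matching dose and duration. Where background is unchanged, the usual comparison is reasonable. If it rises appreciably, rank with pre-cut, non-replicating reporter plasmids instead. Pretreat for two hours, transfect, and read at 24 hours, confirming an unchanged cell cycle. Normalise to a transfection marker, divide by the signal from intact plasmid under the same treatment, and compare each compound with vehicle.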